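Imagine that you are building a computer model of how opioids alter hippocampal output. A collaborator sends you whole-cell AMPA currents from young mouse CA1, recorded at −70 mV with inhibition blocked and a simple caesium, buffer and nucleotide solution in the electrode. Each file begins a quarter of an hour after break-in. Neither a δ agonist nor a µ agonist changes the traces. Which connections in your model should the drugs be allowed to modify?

Many of you will choose only the inhibitory ones. But think about what happened before those files began. The electrode was removing polyamines, which normally hold back calcium-permeable AMPA receptors, even at this voltage. Losing them can roughly double the current within ten minutes. A drug that releases the same brake then has nothing left to release. That appears to be how δ agonists and tianeptine strengthen excitation without any help from disinhibition, so your model could omit a real mechanism.

Before fitting, ask for recordings with 100 micromolar spermine in the electrode and GABA-A receptors still blocked. Check that amplitudes hold steady from break-in. Divide the response after ten to twenty minutes of drug by its baseline, and use that factor to scale your excitatory weight. Request interleaved cells without spermine too, since labs get differing answers.

Don't borrow that factor for the µ agonist. Some µ drugs only disinhibit even when polyamines are untouched. Compare its field responses with and without a GABA-A antagonist before giving it a direct action.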